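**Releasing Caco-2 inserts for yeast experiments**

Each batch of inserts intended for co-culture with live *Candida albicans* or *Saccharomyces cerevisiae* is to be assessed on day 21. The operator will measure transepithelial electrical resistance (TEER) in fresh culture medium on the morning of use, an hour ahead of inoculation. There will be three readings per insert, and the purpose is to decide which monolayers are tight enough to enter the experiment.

Use TEER as usual for this decision. Once live yeast are on the cells, resistance rises for about six hours and can mask junction damage, so that stage calls for tracer flux with staining or blots. Release readings are taken before any yeast are added, and they remain a sound test of the monolayer.

1. Disinfect the electrodes and rinse them in sterile medium, so that neither microbes nor disinfectant reach the cells.

2. Bring all plates to the same temperature, because resistance changes as the medium cools.

3. Measure a cell-free insert in the same medium to find the contribution of the filter and fluid.

4. Average three readings from each monolayer, since electrode position affects the value.

5. Subtract the blank and multiply by membrane area. This gives Ω·cm², the unit used for the laboratory's acceptance threshold.

6. Discard inserts below that threshold, because they are already too leaky, and distribute the rest randomly among the treatment groups.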